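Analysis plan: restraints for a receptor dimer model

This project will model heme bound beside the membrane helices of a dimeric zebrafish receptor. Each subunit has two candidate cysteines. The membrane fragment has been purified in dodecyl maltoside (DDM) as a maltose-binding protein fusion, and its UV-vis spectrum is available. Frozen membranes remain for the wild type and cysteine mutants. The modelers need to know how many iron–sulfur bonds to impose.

Restraints will be fixed only after coordination has been compared in two detergents. Heme can stay bound after detergent removes a ligand, so relying on the existing spectrum could omit a bond from every model.

Wild-type membranes will be divided between fresh Triton X-100 (1% to solubilize, then 0.1%) and DDM (2%, then 0.2%). The primary outcome will be Soret shape after subtraction of the corresponding buffer.

Peaks near 370 and 450 nm in either condition will support a model with two iron–sulfur bonds. A solitary 370–385 nm peak in both will provisionally support one, provided heme coelutes with protein on gel filtration. A 450 nm shoulder will be flagged as possible partial disruption. Mutants will be purified alongside wild type in whichever detergent preserves six-coordinate heme, and electron paramagnetic resonance will be required to confirm thiolates.

Because mutations cannot establish whether two ligands share a subunit, both arrangements will be modeled. Detergent sensitivity rests on little evidence and will not be presumed. Both spectra will be reported, with native coordination left open.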